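A counterscreen is meant to catch tumour-reactive T cell receptors that also recognise healthy cells. From my reading, the cytokine TNFα can stay near background while a marker of granule release shows clear recognition, probably because making cytokine takes more stimulation. The general point is that a demanding response can conceal a real interaction.

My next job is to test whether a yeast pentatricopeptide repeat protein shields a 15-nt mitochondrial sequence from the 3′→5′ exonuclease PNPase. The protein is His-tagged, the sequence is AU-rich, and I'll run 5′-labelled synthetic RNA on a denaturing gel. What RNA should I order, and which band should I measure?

I get to set how hard the test is, and a high bar will hide modest positives. Occupying the site is my equivalent of recognition. Arresting PNPase after a run-up along a tail would be my TNFα, and insisting on it could make me dismiss a real site.

With a 3′ tail, PNPase can degrade straight through bound RNA, probably evicting the protein. An 8-nt tail appears enough for one yeast protein, though results elsewhere are mixed, so I'll check a tailed version alongside.

My main RNA will include the whole motif and finish 0–1 nt beyond it, with a 3′ hydroxyl. I'll measure the full-length band relative to a protein-only lane, allowing for partial survival. BSA and nonbinding RNA controls should show no protection. Finding the boundary will be a separate experiment, using the exonuclease Dis3 and flanks of about 9 nt upstream and 12 nt downstream.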